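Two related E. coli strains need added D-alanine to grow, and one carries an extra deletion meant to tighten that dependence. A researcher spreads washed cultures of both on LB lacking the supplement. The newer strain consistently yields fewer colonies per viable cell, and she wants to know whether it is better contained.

What might her counts miss?

They may miss escapees whose weak walls probably burst on LB. These can outnumber the visible ones, so the apparent improvement could vanish when they survive.

What should she do?

She should plate the same cultures on LB and on osmoprotective agar containing 100 g/L sucrose and 5 mM magnesium sulfate, confirming colonies on the selective medium that yielded them.

Which result supports a containment claim?

She should compare confirmed escapees per viable cell on both media, with confidence intervals, and use each strain's higher frequency.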